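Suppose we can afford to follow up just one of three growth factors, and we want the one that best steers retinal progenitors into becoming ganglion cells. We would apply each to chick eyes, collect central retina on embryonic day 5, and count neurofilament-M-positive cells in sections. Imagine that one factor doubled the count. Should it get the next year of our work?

That number cannot make the choice for us. At this age and place, neurofilament-M appears in cells with photoreceptor, bipolar, horizontal and amacrine markers, as well as in ganglion cells. Perhaps they all use it while migrating. A factor that merely made more neurons could therefore win our contest. Could we count just the cells heading for the vitreal surface? No, because amacrine and horizontal precursors travel that way too.

So we call that count mixed, and we try another. In sections matched for stage and position, we score Islet1-positive cells without Prox1, setting horizontal cells aside. Nobody has established how accurate this is, so we check under each factor that Islet1 stays out of AP2α-positive amacrine cells. If a factor accelerates development, we also remove choline acetyltransferase-positive cells, because early cholinergic amacrine cells would pass both tests.

Now we compare our estimate with the other neuronal classes. If they all rise together, we treat that factor as a general promoter of neurogenesis. We give the year to a factor that raises ganglion cells relative to the rest.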